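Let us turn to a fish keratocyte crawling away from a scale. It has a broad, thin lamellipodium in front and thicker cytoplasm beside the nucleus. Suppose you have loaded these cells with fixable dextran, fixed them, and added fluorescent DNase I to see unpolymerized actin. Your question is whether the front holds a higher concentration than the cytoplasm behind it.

You would naturally divide by dextran, yet pointed ends and mitochondria would still be counted as monomer. So open living sister cells with detergent in a buffer that preserves filaments, let monomer escape, and only then fix and stain. Excluding nuclei, where the probe binds DNA, divide each region's mean remaining DNase I signal by its fixed-first counterpart. Wherever that fraction is larger, the simple ratio exaggerates monomer more. In growth cones, surprisingly, that appears to be the organelle-rich center, so peripheral enrichment is probably understated. Keratocytes may differ, which is why you measure it.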